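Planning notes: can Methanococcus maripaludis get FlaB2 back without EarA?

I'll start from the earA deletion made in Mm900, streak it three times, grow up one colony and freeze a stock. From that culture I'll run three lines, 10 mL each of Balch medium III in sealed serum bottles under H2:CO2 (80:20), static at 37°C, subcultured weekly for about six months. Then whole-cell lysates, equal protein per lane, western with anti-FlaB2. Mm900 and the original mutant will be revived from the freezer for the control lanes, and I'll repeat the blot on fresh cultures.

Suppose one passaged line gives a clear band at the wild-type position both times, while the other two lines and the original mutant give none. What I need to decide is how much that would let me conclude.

My first question is whether the band could come from cells that still carry earA. Three streakings and a single-colony start make carryover unlikely, and a deleted gene cannot simply revert. Later contamination would require a live, strictly anaerobic methanogen to enter a sealed bottle and become a substantial part of the population. With Mm900 in the freezer during passaging, I see little opportunity, and PCR across the deletion would readily confirm the line's identity.

Could it be a cross-reacting protein or a passing physiological state? A clear band at the wild-type position, repeated in fresh cultures and absent from the ancestor and both sister lines, makes either unlikely.

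I could therefore conclude that one line has stably regained FlaB2 production, most likely through a spontaneous suppressor that bypasses EarA. That would show that recovery is possible, without establishing its frequency, its mechanism, the proportion of cells involved or whether they assemble working archaella. I would next isolate colonies from that line, confirm the deletion in FlaB2-positive clones and sequence the fla promoter, moving to the whole genome if it is unchanged.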